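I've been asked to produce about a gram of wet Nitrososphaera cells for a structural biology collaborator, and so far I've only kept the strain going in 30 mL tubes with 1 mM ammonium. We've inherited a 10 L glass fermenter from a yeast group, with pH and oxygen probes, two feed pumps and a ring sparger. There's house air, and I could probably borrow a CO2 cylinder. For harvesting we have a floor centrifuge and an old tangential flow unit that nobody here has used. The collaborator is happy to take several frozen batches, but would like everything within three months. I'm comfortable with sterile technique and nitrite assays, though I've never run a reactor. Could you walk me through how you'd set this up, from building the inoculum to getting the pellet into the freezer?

I'd run repeated 3 mM ammonium batches, budgeting roughly 0.1 to 0.3 g each until you've weighed one.

1. Scale through 100 mL and 1 L, transferring 10% while active. Keep backups.
2. Acid-wash, rinse and autoclave the fermenter, then trial it with water.
3. Use your usual medium with 1.5 mM pyruvate, at 42 °C for N. viennensis and pH 7.5, titrating with bicarbonate.
4. Stir at about 100 rpm, with minimal filtered air, ideally containing 0.5% CO2.
5. At 2.5 mM nitrite, harvest 90% and refill, probably every week or two. Check purity each time.
6. Centrifuge at 10,000 g for 30 to 40 minutes, decanting carefully. Try tangential flow only if recovery is poor.
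7. Pool, weigh, flash-freeze and store at −80 °C.

For bigger harvests, feed to 10 mM total ammonium with 5 mM pyruvate, which gets consumed scavenging peroxide. Count cells too, since a shortage can stop growth while nitrite keeps rising.

Start parallel bottles too, since three months is tight.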